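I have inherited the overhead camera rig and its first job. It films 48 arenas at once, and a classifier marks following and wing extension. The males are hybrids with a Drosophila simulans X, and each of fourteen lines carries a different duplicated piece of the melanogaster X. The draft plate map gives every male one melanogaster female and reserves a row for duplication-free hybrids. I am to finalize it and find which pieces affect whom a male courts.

A better detector cannot record courtship that never starts. These males probably reject melanogaster females on several cues, so one piece could shift preference and still leave every trace flat. I need a female they dislike less. F1 hybrid females carry the melanogaster pheromone but should be a milder deterrent.

My first plates will check that duplication-free males court F1 females sometimes, though clearly less than simulans females, and that hybrids with the whole melanogaster X reverse that order. Then each line gets half its arenas with F1 females and half with simulans females, aiming for 80 males with each. I will score a male as courting if the classifier finds courtship in at least three of 30 minutes.

The control row is a poor baseline, because carriers may court only half as often or less. Instead I will calculate, within each line, the fraction courting F1 females minus the fraction courting simulans females, and apply Fisher's exact test with Holm correction. Positive differences that stand apart from the other lines get retested with pheromone-perfumed and solvent-treated simulans females.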